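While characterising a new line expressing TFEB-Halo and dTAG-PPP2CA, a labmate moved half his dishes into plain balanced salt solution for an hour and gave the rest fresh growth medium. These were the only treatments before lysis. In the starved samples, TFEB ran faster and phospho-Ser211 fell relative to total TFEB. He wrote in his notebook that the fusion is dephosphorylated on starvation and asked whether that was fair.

His reading is sound. The concern with these constructs arises when a chloroalkane bridge, such as HDPIC or PhosTAC7, is added to join the tags. Those compounds can reduce the amount of TFEB-Halo, making a phospho band fade without detectable dephosphorylation. His dishes received only salt solution or medium, so no such compound was present.

Starvation lowers mTORC1 activity, and faster migration with a lower phospho-to-total ratio is the expected TFEB response. He can finish the analysis as usual. He should measure the full TFEB smear in each lane, subtract background, divide the phospho-signal by that total, and compare starved with fed cells across independent repeats. Treating a little lysate with lambda phosphatase would mark the fully dephosphorylated position and show how far the shift has gone.

This conclusion calls for no new tags or extra cell lines. It establishes that the fusion responds to nutrient withdrawal. It does not identify the phosphatase responsible, and any later attempt at chemical recruitment will need its own validation.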